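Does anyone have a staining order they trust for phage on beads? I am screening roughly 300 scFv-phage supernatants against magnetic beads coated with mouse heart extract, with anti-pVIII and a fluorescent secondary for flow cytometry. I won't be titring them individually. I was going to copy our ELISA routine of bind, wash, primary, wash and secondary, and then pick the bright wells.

**Best answer:** Add anti-pVIII at 1 µg/mL directly to the bead and phage mixture, shake for an hour, and only then spin and wash. Washing first can make high producers look positive, because nonspecifically stuck phage get stained. Free phage probably absorb the spare antibody, giving lower, less titre-dependent background while binders still show. Evidence is limited to one system, so try both orders on phage lacking scFv at 10^8 to 10^10/mL, alongside a known binder. Keep the order with the flattest background that still detects the binder.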